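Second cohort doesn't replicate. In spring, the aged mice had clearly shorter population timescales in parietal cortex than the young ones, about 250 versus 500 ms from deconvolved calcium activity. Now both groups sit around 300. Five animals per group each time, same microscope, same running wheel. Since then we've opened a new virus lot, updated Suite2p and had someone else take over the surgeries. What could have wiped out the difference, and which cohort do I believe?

I wouldn't trust the age effect yet. My first suspect is the Suite2p update, because changes to deconvolution, neuropil subtraction or cell selection can shift timescales substantially. Rerun both cohorts from raw movies through one version, explicitly setting tau, fs, baseline method, neuropil coefficient and classifier. If possible, do this with both versions. If the gap follows the version, it depends on processing.

Next, plot each animal. With five per group, one or two slow young mice could have produced spring's result, and the young group is what mostly moved. Also compare running and stationary periods separately, since young mice that ran more in spring could have had longer apparent timescales.

Check cell counts too, since all three changes can alter yield. Summing a small, fixed set of neurons into slow frames can shorten the estimated timescale, even with multistep regression, so spring's young mice may simply have had more cells. Refit random subsets of several sizes and compare all mice at one count where the estimates level off.

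If the discrepancy survives, look at the preparation. Virus lot and surgeon both affect expression and signal quality, and noisier traces can pull both groups toward a timescale set by deconvolution. Compare titre, days since injection, filled nuclei, window position and single-transient decay, then repeat with matched signal-to-noise.

Favour one cohort only if the other fails quality criteria applied blind to age. Otherwise report both, with mice as the replicates, and test the age-by-cohort interaction, since the cohorts may disagree less than their means suggest. To settle it, run a larger cohort with interleaved ages, one surgeon, one lot and frozen software.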